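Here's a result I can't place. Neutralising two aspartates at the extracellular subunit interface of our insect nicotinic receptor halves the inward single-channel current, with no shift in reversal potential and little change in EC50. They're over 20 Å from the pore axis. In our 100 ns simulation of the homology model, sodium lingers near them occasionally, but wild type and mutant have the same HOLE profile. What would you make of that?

My best bet is that the aspartates help deliver cations to the pore, possibly through a lateral portal between subunits. Extracellular charges can influence conductance in Cys-loop receptors, and 20 Å off axis is plausible for a side entrance. Selectivity is set mainly further down, so reversal needn't move. An axial HOLE profile sees neither electrostatics nor side routes, and 100 ns samples too few entries to exclude either.

I'd consider three explanations, in this order:

- They line a lateral entry route. Look for a continuous water path past them with CAVER or MOLE, using many frames and every relevant interface.

- They concentrate cations in the central vestibule from a distance. This is less likely with a screening length of about 8 Å, but comparing APBS maps will show whether the potential changes along the axis.

- The mutation favours a subconductance state or unresolved flicker. Check existing records for extra open-channel noise and amplitudes that depend on filtering.

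The most useful next experiment is single-channel I–Vs for both constructs at about 50, 150 and 300 mM external sodium, with divalents low and constant. Impaired cation supply should affect inward current more than outward, and the deficit should shrink at high salt. A constant twofold reduction would favour a structural change.

Then compare the single mutants with double glutamate, asparagine and lysine substitutions. Conductance that tracks net charge supports electrostatics. Restoring current by treating a cysteine mutant with negatively charged MTSES would be stronger evidence still.

Those experiments won't establish the route, so also run three to five replicates per construct, counting sodium entries into the vestibule from the sides and top. This doesn't require an open gate. Your model may inherit overly tight interfaces from a cryo-EM template, so allow about 1 µs each without backbone restraints or voltage, and count only after portal widths plateau. Check the alignment against an AlphaFold model or a related structure first, since a misplaced interface loop can create or hide a portal.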